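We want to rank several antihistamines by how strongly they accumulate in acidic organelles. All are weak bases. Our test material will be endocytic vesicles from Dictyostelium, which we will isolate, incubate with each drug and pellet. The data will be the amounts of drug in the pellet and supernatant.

Weak-base trapping depends on the pH gradient that survives isolation. If only the neutral form crosses the membrane, the free drug reaches:

inside/outside = (1 + 10^(pKa − inside pH)) / (1 + 10^(pKa − outside pH)).

For a mostly protonated base, losing 0.3 pH units therefore halves trapping.

Cold vesicles without ATP cannot replace escaping protons, and later ATP may not repair the loss. Preparation must therefore prevent escape. Ordinary KCl buffers fall short because monovalent ions above about 25 mM can cause clumping and alkalinization, the latter probably through cation–proton exchange.

It follows that osmotic support should be uncharged. Use 210 mM sucrose throughout, with 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, brought to pH 7.3 with Tris. Filter-lyse cold, clear debris, pellet at 20,000×g for ten minutes and assay promptly with 1 mM ATP.

Evidence for the salt effect is mixed, so test it by measuring pH and clumping in FITC-dextran-loaded vesicles at several salt levels of equal osmolarity.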